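Dear student,

Finding no DNA-unwinding enzyme on a worm embryo's mitotic chromosomes, even with its removal blocked, you might say that it never assembled. But it can assemble, fail to activate and vanish before you look, possibly because it is unstable.

Similarly, silenced yeast chromatin strongly blocks an introduced polymerase at two hours, yet leaks after prolonged exposure, perhaps through brief openings. In both cases, the evidence decays while the observer waits. That brings me to your question.

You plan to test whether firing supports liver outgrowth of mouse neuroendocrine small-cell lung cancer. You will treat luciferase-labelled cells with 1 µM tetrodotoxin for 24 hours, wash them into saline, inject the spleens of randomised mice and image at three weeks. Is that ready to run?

You too would be looking long after the event. Your silencing, like the enzyme and the chromatin's protection, will not last. Worse, in these cells washout raises liver burden above controls, probably through compensatory hyperactivity. You would conclude that firing restrains tumours.

The worm and yeast workers can observe earlier, but outgrowth is slow, so you must maintain inhibition. As mice cannot tolerate systemic silencing with tetrodotoxin, express the chloride channel PSAM4-GlyR and give its ligand uPSEM817 at 0.3 mg/kg intraperitoneally, five days a week from day three. Include vehicle and channel-free controls. First verify that the ligand suppresses firing, and shorten the dosing gaps if activity overshoots on withdrawal.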